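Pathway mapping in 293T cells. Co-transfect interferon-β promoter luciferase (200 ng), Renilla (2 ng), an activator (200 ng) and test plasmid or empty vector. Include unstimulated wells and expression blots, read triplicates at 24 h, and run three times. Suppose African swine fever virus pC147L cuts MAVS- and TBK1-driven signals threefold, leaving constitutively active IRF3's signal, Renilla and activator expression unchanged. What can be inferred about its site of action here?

Your firefly signal reports promoter activation, but it also depends on general transcription, translation and luciferase activity. If pC147L merely impaired those processes, you would expect the IRF3-driven signal to fall too, probably along with Renilla or activator expression. None of them does, which makes a pathway effect much more likely.

Could active IRF3 be saturating the reporter and hiding inhibition further downstream? It would have to drive the promoter so far beyond its ceiling that an effect worth threefold elsewhere disappeared completely. That is possible with a strong activator, but nothing you describe points to it. A lower IRF3 dose would settle the matter if its induction greatly exceeds that from TBK1.

The reporter is also a plasmid in human cells, without the chromatin setting of the native pig gene. To misplace the block, that difference would have to affect MAVS and TBK1 stimulation selectively while sparing IRF3. All three are read through the same promoter in the same cells, and this signalling sequence is conserved, so such an artefact is unlikely. Species and chromatin matter when extending the result to infected pig macrophages, but they don't undermine the ordering in your system.

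Since MAVS signals through TBK1 to IRF3, a block confined to MAVS should be bypassed by overexpressed TBK1, while a block on already active IRF3 should reduce all three signals. You see neither pattern.

The supported inference is that pC147L acts at TBK1 or between TBK1 and activated IRF3, for example on kinase activation, IRF3 recruitment or IRF3 phosphorylation. One block there explains both reductions, although an additional effect at MAVS isn't excluded. This locates a functional step without identifying a binding partner, and blots for phospho-TBK1 and phospho-IRF3 would narrow it further.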